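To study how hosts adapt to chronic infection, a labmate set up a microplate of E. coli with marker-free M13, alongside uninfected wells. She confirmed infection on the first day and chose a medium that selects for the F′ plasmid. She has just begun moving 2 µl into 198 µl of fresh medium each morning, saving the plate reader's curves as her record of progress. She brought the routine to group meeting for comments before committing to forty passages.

Her routine risks ending with no phage in most wells. As M13 infections become established, genome copies and virion output decline, and phage-free daughters arise. This is the likely route to loss, though resistance has not been ruled out. Neither selection for F′ nor a growth benefit from infection ensures persistence. The main repair is a small daily supply of susceptible cells, and she should proceed as follows.

1. Start the uninfected ancestor from frozen stock before every transfer, and grow it overnight in the same medium. Passaging it would let it evolve.
2. Dilute that culture 1:100 in the morning.
3. Fill each new well with 196 µl of medium, 2 µl of the preceding whole culture and 2 µl of diluted ancestor.
4. Check the added fraction with f = A/(A + E), where A and E are the ancestral and transferred cell numbers, each found by multiplying volume by density. Similar undiluted densities give about 1%. Otherwise, change the dilution.
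5. Supplement the uninfected wells identically, since the addition brings in ancestral genes.
6. At every fifth passage and at the finish, filter a sample of each population and spot 2 µl on a 0.7% agar overlay containing susceptible ancestor. Include the controls to catch cross-contamination.
7. Use PCR for phage genes on populations with negative spots, because defective or integrated genomes may linger. Read a positive spot as evidence of production only, since it does not give the proportion infected.
8. Test evolved phage on the ancestor, which may suffer even if the evolved hosts thrive.

Her curves cannot replace these assays, because a population can keep growing quickly after phage becomes undetectable. She should also avoid a much larger supplement, as 50% would replace half her evolving population daily. The 1% level is workable but has not been shown to be best. If she wants less, she should first pilot several fractions, including zero.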